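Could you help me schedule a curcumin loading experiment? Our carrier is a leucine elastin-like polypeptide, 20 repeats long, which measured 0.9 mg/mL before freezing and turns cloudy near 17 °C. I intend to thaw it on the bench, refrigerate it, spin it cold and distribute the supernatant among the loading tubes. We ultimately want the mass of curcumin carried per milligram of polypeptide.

Thaw on ice, avoid unnecessary warming, and give the stock about 30 minutes in an iced sonication bath before centrifuging. Thawed stocks may already contain aggregates. Unlike longer versions, this short, hydrophobic carrier can stay aggregated far below 17 °C, especially above roughly 0.4 mg/mL. Refrigerating and spinning could therefore remove carrier and distort your loading ratio.

Reports from other groups disagree, so verify an unspun aliquot by dynamic light scattering at 5 °C. Look for sizes under about 10 nm, sonicate again if necessary, and remeasure concentration after spinning.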